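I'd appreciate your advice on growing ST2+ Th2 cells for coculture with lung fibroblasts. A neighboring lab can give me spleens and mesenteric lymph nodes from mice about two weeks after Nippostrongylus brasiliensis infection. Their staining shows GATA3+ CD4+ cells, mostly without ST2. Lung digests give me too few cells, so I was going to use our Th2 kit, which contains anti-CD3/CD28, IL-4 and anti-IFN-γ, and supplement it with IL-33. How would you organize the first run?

Make your main culture IL-2 plus IL-33, with nothing from the kit. Th2 cells primed by a worm infection are ready for a tissue signal, and anti-CD3/CD28 interferes with their response. You could get a flourishing GATA3+ culture that holds a smaller share and a smaller total of ST2+ cells, even with IL-33. Parasite antigen is no way around this, and the IL-4 and anti-IFN-γ are not needed.

That behavior is established only for Heligmosomoides polygyrus. Mice clear your parasite sooner, so use this run to see whether it carries over.

1. Isolate all CD4+ cells. Sorting on ST2 would throw away cells that can acquire it.
2. Prepare RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Leave arginine at roughly 1.1 mM. Withdrawing it, adding rapamycin or blocking polyamine synthesis impairs development.
3. Put 0.6 million cells in 1.2 mL into each well of an uncoated 12-well plate.
4. At seeding, give the main wells 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. From the same suspension, set up IL-2 alone, your kit, and your kit with IL-33.
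5. If cells allow, try the main condition with 25 ng/mL each of IL-25 and TSLP. The yield benefit requires both, and less is known about those cells.
6. Wait five days, since ST2+ cells build up gradually. Pick the condition with the most GATA3+ST2+FOXP3− cells per well.
7. Confirm amphiregulin in the supernatant, where IL-2 alone should give virtually none. Check also for a rise in CCR8 and for KLRG1 on some cells.

Enrich the ST2+ cells and wash them before they meet your fibroblasts, as the harvest will be mixed. Compare a sample with your lung isolates before treating the two as equivalent.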